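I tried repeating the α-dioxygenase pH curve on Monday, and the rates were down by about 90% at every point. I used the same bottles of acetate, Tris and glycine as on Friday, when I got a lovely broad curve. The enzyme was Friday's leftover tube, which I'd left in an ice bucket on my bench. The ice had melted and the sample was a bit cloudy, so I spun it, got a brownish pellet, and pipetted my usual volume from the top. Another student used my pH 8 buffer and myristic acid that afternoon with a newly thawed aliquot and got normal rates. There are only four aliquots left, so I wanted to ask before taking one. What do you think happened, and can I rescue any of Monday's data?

Your enzyme almost certainly denatured and precipitated as it warmed over the weekend. The brown pellet was probably the haem protein, leaving little in the supernatant. Your colleague's normal rates clear the substrate and pH 8 buffer.

Monday's absolute rates are lost. If they are well above background, normalise both curves to their maxima and compare shapes. A match supports Friday's result, but I wouldn't count it as a replicate.

Go ahead and take a fresh aliquot:

- Prepare everything first, thaw on ice, and run the curve that day.
- Repeat pH 8 at the start and end to check for decay.
- Snap-freeze the surplus straight away in single-use portions at −80 °C, then test one to see whether it tolerates refreezing.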